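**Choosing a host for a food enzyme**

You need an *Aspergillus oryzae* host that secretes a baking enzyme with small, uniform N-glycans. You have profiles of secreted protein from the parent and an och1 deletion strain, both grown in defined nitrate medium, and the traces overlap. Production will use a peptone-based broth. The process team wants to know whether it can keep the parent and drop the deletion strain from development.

**Likely difficulty:** These traces cannot settle the choice, because the parent may use Och1 only in other media. Wild-type *A. fumigatus* looks like its och1 mutant in minimal medium but makes additional, larger glycans in Sabouraud broth, probably through altered expression. Your parent could likewise start extending glycans during production.

**Procedure**

1. Set up the defined medium, the production broth and Sabouraud side by side. This matters most. Sabouraud contains 40 g glucose, 5 g pancreatic casein digest and 5 g peptone per litre, at pH 5.6. It omits yeast extract, a source of foreign mannoproteins.
2. Inoculate each with the parent, the mutant and a mutant complemented with och1 under the constitutive *gpdA* promoter. Three days at 37 °C is workable for *A. fumigatus*, but use your own process time and temperature.
3. Use one batch per medium and carry uninoculated portions through the whole preparation. Broth glycans should appear in both blank and mutant.
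4. Profile glycans from total secreted protein, since a gel shift on one enzyme can miss a difference.
5. Locate the cores with Man5GlcNAc2 to Man9GlcNAc2 standards, allowing for added galactofuranose, and inspect well past Man9.
6. Assign a peak to Och1 when the parent has it, the mutant and blank lack it, and complementation restores it. Verify outer chains by mass spectrometry and mannosidase digestion.

**Decision:** If the parent makes such peaks in production broth, retain the deletion host and check the purified baking enzyme. If only the constitutive strain makes them, Och1 is functional but probably uninduced. The parent may then serve, provided you retest after recipe changes. Constitutive levels may exceed natural ones. If all strains match, examine expression and possible redundant enzymes.

**Limits:** The medium effect rests on one *A. fumigatus* background, and its trigger is unknown. Your own production cultures must decide the matter.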